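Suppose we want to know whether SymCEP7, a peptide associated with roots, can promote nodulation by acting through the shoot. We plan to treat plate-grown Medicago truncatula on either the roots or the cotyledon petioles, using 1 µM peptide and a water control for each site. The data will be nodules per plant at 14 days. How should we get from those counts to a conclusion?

Each effect is a difference, D(site, dose) = mean treated count − mean water count. Demonstrating promotion requires a dose at which D is positive for that site.

For roots, D is positive at 1 µM and undetectable at 10 nM or below. For petioles, it is positive from 10 pM to 10 nM, undetectable at 100 nM and negative at 1 µM. Matching the sites at 1 µM therefore conceals promotion through the shoot.

It follows that each site needs its own dose. Give roots 1 µM, expecting to need about two days' pretreatment, and give petioles 10 nM by inoculation. Read a positive petiole D as promotion from the shoot.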